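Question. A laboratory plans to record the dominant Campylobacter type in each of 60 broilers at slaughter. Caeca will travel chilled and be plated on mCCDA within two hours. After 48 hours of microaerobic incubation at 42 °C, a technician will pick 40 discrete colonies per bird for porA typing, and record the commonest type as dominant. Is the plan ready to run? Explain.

Model answer. Death in transit is the familiar concern with this organism, but two chilled hours give little opportunity for it.

The weakness is that a recovery step stands between sample and measurement, and nobody examines what it leaves behind. Anything poorly recovered then looks scarce, however plentiful it was. For example, spinning down a small preparation of membrane vesicles to remove free fluorescent cargo can erase nearly all their signal, probably because few vesicles are recovered, so a working carrier looks inactive.

Here recovery means lifting discrete colonies, and the remaining growth is thrown away. Types may differ in growth or in their tendency to spread, although that explanation is unproven. The records would understate diversity and could name the wrong dominant type.

The plan is therefore not ready. Even without enrichment, 40 identical picks neither establish dominance nor limit the other types in the caecum or on the plate. The only type picked can account for as little as about 20% of direct reads, and extra picks repeat the bias.

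The laboratory should mix each sample, freeze one portion and plate another. After taking any isolates, it should harvest the entire plate. It should extract DNA from this sweep and, with bead beating, from the frozen portion, then amplify the porA short variable region in triplicate and sequence deeply. Dominance should be judged from the direct reads, with the sweep showing which types grow.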